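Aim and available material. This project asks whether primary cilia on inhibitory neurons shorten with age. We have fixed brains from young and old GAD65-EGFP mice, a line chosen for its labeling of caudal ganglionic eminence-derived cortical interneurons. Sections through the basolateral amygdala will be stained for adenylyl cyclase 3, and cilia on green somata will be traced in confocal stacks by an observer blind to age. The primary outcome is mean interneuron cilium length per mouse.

Cell eligibility. Fluorescence alone will not qualify a cell. In this nucleus, approximately one third of labeled cells may be principal neurons, whose cilia could create or mask an age effect. Because that estimate is provisional, we will co-stain for CaMKII and interneuron markers in several mice per age and calculate the CaMKII-positive proportion of green cells, checking it with Slc17a7 and Gad1 hybridization.

Each traced cell will be classified by its own staining. Only confirmed interneurons will enter the primary comparison. Principal neurons will be reported separately, and a sensitivity analysis will add unresolved cells.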